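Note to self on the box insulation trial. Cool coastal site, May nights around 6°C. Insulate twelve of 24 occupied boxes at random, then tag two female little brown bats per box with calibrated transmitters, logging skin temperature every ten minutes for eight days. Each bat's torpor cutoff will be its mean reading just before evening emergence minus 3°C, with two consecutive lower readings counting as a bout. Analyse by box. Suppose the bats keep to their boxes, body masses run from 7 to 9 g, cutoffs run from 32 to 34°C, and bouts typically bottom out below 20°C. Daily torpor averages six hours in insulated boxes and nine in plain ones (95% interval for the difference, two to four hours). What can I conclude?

Insulation was assigned at random, the bats stayed in their boxes, and the analysis uses boxes as the unit. That gives twelve replicates per treatment without counting roost mates as independent. The remaining question is whether three fewer hours below the cutoff really means less torpor.

A cutoff of 32 to 34°C is fairly close to normal resting temperature. If it were higher, ordinary sleep would start to count, and if it were much lower, real bouts would be missed. Here the bouts typically fall below 20°C, so the traces pass well through the threshold. Moving it a degree or two should shift their edges by minutes, with little effect on a three-hour difference.

Skin transmitters also respond to the surrounding air, and insulation could raise their readings. In a box near 32°C, a torpid bat might even appear active. That is unlikely to be common at a cool coastal site in May, and the deep minima show that torpid bats have room to cool. Individual cutoffs should also absorb much of any steady difference in tag attachment.

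Slower cooling in insulated boxes could delay the crossing. However, a bat of 7 to 9 g holds little heat and has only a few degrees to lose before it registers. That lag is unlikely to add up to hours. Likewise, requiring two readings ten minutes apart loses only brief dips. Eight days is enough to average several daily cycles, though it cannot represent a season.

I would conclude that insulation reduced daily torpor in these female little brown bats by about three hours, plausibly two to four, under these spring conditions. That is roughly a third less than in plain boxes. I am fairly confident in this causal reading and would report it with the planned analysis. It does not establish energy savings or better reproduction, since neither was measured and staying warm for longer can cost energy even in a better insulated roost.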